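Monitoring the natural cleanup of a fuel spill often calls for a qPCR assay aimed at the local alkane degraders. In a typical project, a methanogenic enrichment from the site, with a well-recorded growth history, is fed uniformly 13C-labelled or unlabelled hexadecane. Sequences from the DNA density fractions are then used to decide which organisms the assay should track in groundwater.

Most workers would harvest both treatments together and design primers against whatever looks enriched. Yet labelled cultures can lag by many weeks, so a true degrader may be barely labelled and get left out of the assay. Choose targets only from bottles matched by conversion, calculated as net moles of methane divided by 12.25 times the moles of hexadecane supplied. The lag is thinly documented, so monitor both treatments. Failing that, harvest controls at 0.9, 1 and 1.15 times the usual duration and labelled bottles at 1.05, 1.4 and 1.7 times, measuring conversion before pairing them.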